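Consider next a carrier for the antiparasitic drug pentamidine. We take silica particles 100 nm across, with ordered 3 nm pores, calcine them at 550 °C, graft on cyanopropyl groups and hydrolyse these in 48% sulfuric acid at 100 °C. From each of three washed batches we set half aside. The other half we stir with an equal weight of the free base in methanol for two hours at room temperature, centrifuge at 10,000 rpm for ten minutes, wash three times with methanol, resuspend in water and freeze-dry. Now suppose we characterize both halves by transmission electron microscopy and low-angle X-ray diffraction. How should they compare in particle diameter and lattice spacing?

We expect the two halves to look alike. Particle diameter and pore spacing are set by a rigid silica framework, and loading merely places small molecules in its channels and on its surface. Even a layer of adsorbed drug would add only a nanometre or so, with little contrast in the microscope, which is less than the usual spread in particle size.

To undo that expectation, we would need a step that dissolves or collapses the walls in one half only. The hot sulfuric acid sounds severe, but silica tolerates acid well, and both halves have already been through it. The free base deserves more thought, since amidines are strongly basic and alkaline water attacks silica. However, we load in methanol, in which silica is barely soluble, for just two hours at room temperature. We then wash away the excess base before adding water, and the drug that remains is largely protonated and paired with acidic surface groups. Pelleting and freeze-drying may leave clumps, but they will not crush calcined walls, and we measure the individual particles.

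We may well see weaker diffraction peaks after loading, because drug in the pores reduces the electron density contrast with the walls. The spacing, though, comes from where the peaks lie, and they should stay put. Across all three batches, we should therefore find particles about 100 nm across in both halves, with the same lattice spacing within measurement error.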